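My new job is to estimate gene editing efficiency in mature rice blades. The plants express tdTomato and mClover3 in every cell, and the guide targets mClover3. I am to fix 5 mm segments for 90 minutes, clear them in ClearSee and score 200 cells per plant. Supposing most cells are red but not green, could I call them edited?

I would be reading meaning into an absence after a harsh preparation. Fragile things drop out of such preparations before sturdy ones, so a sturdy control offers false comfort. Antibody mapping by electron microscopy can miss weak binders while showing strong ones, possibly because the weak ones let go during purification.

My sturdy control is tdTomato, which survives ClearSee after 1.5 hours of fixation in rice blades. The same fixation is inadequate for mClover3, perhaps because too little formaldehyde crosses the surface. An unedited cell could therefore look red only, and I would overestimate editing by an unknown amount.

Before calling anything edited, I must scrape the upper surface two or three times with a razor and fix for three hours, since mClover3 needs both. I will use fresh 4% formaldehyde with 0.1% Silwet L-77, cycling the vacuum five times at first and then every 15 minutes. I will also compare live and cleared pieces from a plant without the guide. Its shallow cells should stay green before I score the others.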